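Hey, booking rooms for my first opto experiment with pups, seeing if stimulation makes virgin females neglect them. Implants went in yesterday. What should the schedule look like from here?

Assuming the virus went in with the implants, I'd book testing for about four weeks from now, with a spare week afterwards. If it was already expressing, you can start handling after a week's recovery and test in week three.

1. Week 1 is for recovery, analgesia and daily checks. Arrange pups now, because you want them about one to four days old at testing. Gestation is around 19 days, so pair several donor females about 22 days before your first test, and a few more a week later as backup.
2. In week 2, leave the mice to recover while you check the laser, camera and synchronisation.
3. In week 3, handle them for about five minutes daily.
4. In week 4, book three to five days of tether habituation, 15 to 20 minutes per mouse. Move them into individual test cages with nesting material about two days before testing, if your protocol allows.
5. At the start of week 5, book three consecutive days at the same point in the light cycle, testing each mouse with laser on, off, then on. Allow 35 minutes per mouse, covering connection, 10 minutes to settle, five minutes with pups from first snout contact and changeover. That is about ten mice a day.
6. Later that week, book an open field session with stimulation to check for movement or anxiety effects, then perfusion to verify expression and placement. For Fos, perfuse about 90 minutes after stimulation.

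Keep the females away from pups until testing, including during practice runs, and don't book a baseline pup test. Even one unstimulated first encounter can establish parenting that masks your effect. This may depend on the circuit, so pilot an off-first order too if you have spare mice. Interleave opsin and fluorophore controls, both receiving the same light sequence, and compare how they change across days, since a deficit may only be clear on day three. For ChR2, 20 Hz, 5 to 10 ms pulses and about 5 mW at the tip is a reasonable start.

Place two pups away from the nest, and score pups retrieved, retrieval latency, crouching and nest time blind. Have a warm holding box ready, and remove pups immediately if a female attacks.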